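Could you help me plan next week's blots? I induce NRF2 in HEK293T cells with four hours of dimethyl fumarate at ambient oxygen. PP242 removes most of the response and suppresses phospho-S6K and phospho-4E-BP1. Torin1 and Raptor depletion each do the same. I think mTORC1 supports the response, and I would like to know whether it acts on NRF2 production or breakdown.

An off-target effect is the concern when PP242 blocks induction and independent ways of inhibiting mTOR do not. That pattern varies between labs and needs checking locally, but your Torin1 and Raptor results already supply the check. Go ahead with the mechanism.

Give 2 μM MLN4924 for three to four hours, with and without Torin1, alongside controls lacking MLN4924. Compare the rises in loading-normalized NRF2. Normal accumulation argues against reduced synthesis and directs you toward turnover. A smaller rise suggests reduced production, so measure NRF2 mRNA and translation next.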